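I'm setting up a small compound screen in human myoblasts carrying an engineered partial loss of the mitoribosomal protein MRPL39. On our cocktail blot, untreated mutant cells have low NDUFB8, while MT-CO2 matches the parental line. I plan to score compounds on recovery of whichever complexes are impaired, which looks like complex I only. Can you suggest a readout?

Most people would simply track NDUFB8, but that could overlook a complex IV defect. With faulty mitoribosomes, MT-CO2 can look normal even though complex IV activity is low. Before screening, measure that activity in both lines and blot nuclear-encoded COX4 on a separate membrane, normalizing to total protein. If either is reproducibly below the parental range, score its recovery alongside NDUFB8. Leave complex IV out only if activity and several subunits are normal. The evidence is slim and comes from fibroblasts, so let these measurements decide for your myoblasts.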